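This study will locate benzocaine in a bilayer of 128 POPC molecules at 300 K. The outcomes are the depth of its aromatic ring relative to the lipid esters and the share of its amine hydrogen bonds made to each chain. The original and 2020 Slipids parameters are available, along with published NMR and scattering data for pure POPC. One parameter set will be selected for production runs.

The customary choice would be the newer release, justified by its better headgroup and glycerol order and a correct area per lipid. That would be unsafe here. The update roughly quadruples the sn-1 order error and levels the two esters that define our outcomes, while area and overall order error hardly respond.

We will therefore default to the original, subject to matched drug-free runs of both releases with 1.4 nm cutoffs. Two criteria will decide the matter.

1. The sn-1 ester must lie deeper, meaning that |z(sn-2)| − |z(sn-1)|, with z measured from the bilayer center, is positive beyond its block-averaged uncertainty.
2. Chain order must follow NMR. We will obtain S = ⟨3cos²θ − 1⟩/2 from each C–H bond's angle θ to the normal, tabulate mean absolute errors by chain, and flag sn-1 C2 or C3 hydrogen pairs differing by more than 0.02.

Thickness will serve as a supporting check. We will disclose the original's poorer glycerol description and both releases' imperfect upper sn-2 chain. Because the consequences for solutes have not been established, any chain preference will be retested with the other release.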